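**Planning phosphosite panels**

To learn whether TDP43 must form droplets to splice RNA, researchers replace the aromatic residues that drive droplet formation. Replacing them all also removes tryptophans with a separate splicing role, making droplets look indispensable. A phenylalanine-only mutant separates the functions.

To learn what a bacterial kinase does without phosphate, researchers turn its tail tyrosines into phenylalanines. This probably also severs a contact between subunits, and can reverse the apparent effect of phosphorylation. In each case, the chosen residues hold two jobs.

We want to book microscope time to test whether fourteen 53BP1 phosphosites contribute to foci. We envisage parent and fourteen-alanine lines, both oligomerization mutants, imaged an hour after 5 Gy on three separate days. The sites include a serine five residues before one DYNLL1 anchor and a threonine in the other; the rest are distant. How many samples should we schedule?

Counting must wait, because a mutant that loses two functions exaggerates the intended one in every replicate. Our equivalents of the tryptophans and tyrosines are the two sites near or in anchors. Weakened DYNLL1 binding would nearly erase foci in this backbone, and we would blame phosphorylation.

The serine substitution reduces binding despite sparing the anchor, probably by changing the longer strand that DYNLL1 holds, and its effect adds to the threonine's. Unlike in TDP43, we must sort residues by location instead of type.

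1. Reserve each anchor, at least five upstream residues and a short downstream stretch.
2. Put the twelve outside substitutions in the main line.
3. Add serine, threonine and serine-plus-threonine lines, the parent and an anchor-disabled control, all oligomerization mutants.
4. Book six lines, with and without irradiation, on three days: 36 samples.
5. Schedule matching DYNLL1 co-immunoprecipitations, and withhold any phosphorylation claim where binding and foci decline together.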